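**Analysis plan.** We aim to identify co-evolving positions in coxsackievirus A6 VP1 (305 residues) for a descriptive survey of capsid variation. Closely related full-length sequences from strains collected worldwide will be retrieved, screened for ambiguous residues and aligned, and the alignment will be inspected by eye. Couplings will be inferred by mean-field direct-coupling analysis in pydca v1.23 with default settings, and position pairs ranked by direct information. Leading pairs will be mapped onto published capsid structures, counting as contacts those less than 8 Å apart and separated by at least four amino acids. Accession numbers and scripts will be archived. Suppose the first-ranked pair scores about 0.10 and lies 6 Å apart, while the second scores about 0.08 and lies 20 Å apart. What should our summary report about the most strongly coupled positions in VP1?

Before interpreting those scores, consider what direct information responds to. It measures dependence between alignment columns in a fitted, regularized model. Functional coupling can produce that dependence, but so can shared ancestry: two substitutions that arose in one successful lineage travel together through all its descendants.

That matters greatly here. By default, pydca downweights sequences using an 80% identity threshold, and coxsackievirus A6 VP1 proteins are typically well over 90% identical. Essentially every sequence will be a neighbour of every other, giving an effective sequence count near one, whereas reliable contact inference for 305 residues usually needs hundreds or more. All sequences receive about the same weight, so lineage structure goes uncorrected.

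The ranking may also depend on the algorithm and regularization. Most columns will be almost invariant, and the default pseudocount of 0.5 makes half of each frequency estimate artificial, which can itself generate nonzero scores. A gap between 0.10 and 0.08 could easily reverse. Agreement with another algorithm would not rescue the result, because both would see the same ancestry.

If no positions co-evolved at all, you would still get a ranked list, probably featuring lineage markers, with some pairs close together and others far apart. Your results fit that picture. One 6 Å pair is weak support, especially as variable residues cluster in surface loops. The 20 Å pair needs no long-range mechanism, although its distance across neighbouring subunits is worth checking.

Your summary should say that this alignment cannot identify co-evolving positions by this method. Report the effective sequence count and, if you list the pairs, call them unvalidated scores, without naming either as VP1's strongest coupling. To go further, map the substitutions onto a tree, look for repeated independent joint changes, and compare the scores with simulations of independently evolving sites on that tree. A much more diverse enterovirus alignment could reveal couplings shared across the family.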